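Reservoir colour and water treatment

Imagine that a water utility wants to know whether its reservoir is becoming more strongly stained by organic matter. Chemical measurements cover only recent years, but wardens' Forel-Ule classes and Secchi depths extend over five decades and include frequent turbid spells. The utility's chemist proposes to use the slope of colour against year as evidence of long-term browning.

Such a slope can mislead even when every entry is valid. Some old records lack classes 12-21 for years despite turbid water. This is known from a little coastal evidence and is not established for reservoirs, so the chemist must check.

Remove off-scale values, then count each year's turbid samples and how many reach class 12. The coastal definition of turbid is a Secchi depth of 2 m or less, and its suitability inland needs checking. Note when high classes start appearing consistently.

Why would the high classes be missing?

The cause is unsettled. Those classes belong to a separate set of standards, the Ule set, which observers may seldom have used. Alternatively, turbid water may have been greener, perhaps with different blooms. The gap alone cannot distinguish them, so look for equipment records.

If high classes occur throughout, fit the slope. If a gap remains unexplained, present slopes with and without that whole period, since omitting it could discard real change, and tell the utility that browning across the boundary is unresolved.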